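A frozen tube of mavirus, a small virus that depends on a giant one to multiply in a marine microbe, may thaw with nothing infectious in it. The free particles reportedly fail to survive freezing, for reasons unknown.

The protein EF-Tu, tagged with two dyes to report its shape, can also emerge from the freezer changed. Thawing sometimes brings an unexplained signal that is counted as the compact form. In both cases, a customary temperature step alters the very property that someone needs.

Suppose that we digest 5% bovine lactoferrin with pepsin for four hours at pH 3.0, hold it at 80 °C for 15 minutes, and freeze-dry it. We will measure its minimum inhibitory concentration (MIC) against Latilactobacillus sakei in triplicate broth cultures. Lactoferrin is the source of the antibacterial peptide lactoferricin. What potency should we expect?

This material also passes through an extreme temperature before its function is tested. Delicate components can fail there while the bulk looks normal.

| Case | Treatment | Misleading result |
|---|---|---|
| Mavirus | Freezing | Stock is present but inactive |
| EF-Tu | Freezing and thawing | Compact form is overcounted |
| Digest | Heating | MIC is too high |

The match is one of pattern, and no common mechanism is known. Also, the heating has a job, stopping pepsin, so something must replace it.

Expect the digest to look weaker than it should. Heating can leave it about twentyfold less antibacterial than a stop by pH. Lactoferricin tolerates heat, but the crude mixture may owe its activity to larger fragments or cooperating peptides, which heat possibly unfolds or aggregates.

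Stop the reaction by gradually stirring in 1 M NaOH until the pH holds at 8.0, then freeze-dry and test the whole digest. Measure that MIC directly, because the twentyfold figure comes from one strain and cannot correct a heated result.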